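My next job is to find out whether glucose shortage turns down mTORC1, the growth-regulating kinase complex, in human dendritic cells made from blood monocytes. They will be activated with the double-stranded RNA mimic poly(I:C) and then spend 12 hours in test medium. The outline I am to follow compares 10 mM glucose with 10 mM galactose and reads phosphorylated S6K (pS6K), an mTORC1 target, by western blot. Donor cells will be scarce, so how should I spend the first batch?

The first batch should tell me whether galactose can stand for shortage at all. In mouse dendritic cells grown from marrow with GM-CSF and activated with lipopolysaccharide, it cannot. There, low glucose activates the energy sensor AMPK and switches mTORC1 off, while galactose leaves AMPK off and mTORC1 on. I cannot assume that human cells given poly(I:C) behave that way, but if they do, the outline would have me calling a responsive pathway insensitive.

These are my steps.

1. I will make one base of glucose-free medium with 10% dialysed serum, since ordinary serum carries glucose. Supplements will be identical throughout.
2. I will activate the cells together, wash them, and divide them among 10 mM glucose, 10 mM galactose and no sugar.
3. An extra glucose well will get 20 nM rapamycin, an mTORC1 inhibitor, so that I know what an off signal looks like.
4. I will harvest at 12 hours, the interval the project cares about, and confirm that the deprived cells are alive.
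5. I will blot pS6K for mTORC1 and phosphorylated acetyl-CoA carboxylase for AMPK, each against its total protein.

I will not use the transcription factor HIF1α as a shortcut. In the mouse cells, both treatments prevent its accumulation, even though only one stops mTORC1.

The blot then sets the design. If neither galactose nor sugar-free medium lowers pS6K, I will look for residual glucose from the serum or the wash before concluding anything. If both lower it equally, galactose is adequate for that readout and I will keep the outline. If they differ, I will spend the remaining donor cells on a glucose series running down from 10 mM, with no replacement sugar.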